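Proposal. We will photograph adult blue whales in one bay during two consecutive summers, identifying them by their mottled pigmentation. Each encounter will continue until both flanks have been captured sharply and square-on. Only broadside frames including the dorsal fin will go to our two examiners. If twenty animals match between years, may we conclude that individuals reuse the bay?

Review. Readers may worry that markings change, but adult mottling is stable over much longer than a year. I looked harder at the rule that removes frames before examination, since such rules undercount whenever some real cases can show themselves only in the rejected material. That is a risk in whales identified by sunken cookiecutter scars, which can be clearer obliquely, probably through shading. A broadside filter may discard their best evidence and split one animal into two.

Your marks, however, are pigment, with no relief for an angled view to reveal. Turning the flank merely foreshortens the pattern, and your encounter protocol supplies qualifying views of both sides. Twenty confirmed matches would show that at least twenty whales used the bay in both summers. Keep the broadside selection and proceed as written.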